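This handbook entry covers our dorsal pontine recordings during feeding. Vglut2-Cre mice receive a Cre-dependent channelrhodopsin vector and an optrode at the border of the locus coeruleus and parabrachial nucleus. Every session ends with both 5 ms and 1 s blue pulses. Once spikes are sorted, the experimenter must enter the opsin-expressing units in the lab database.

The Vglut2 driver puts opsin in glutamatergic cells, which can excite their neighbours. Accepting slow responses is justified with noradrenergic-only expression, where local effects appear inhibitory, and even there mixed reports call for your own check. Use the standard criteria here.

1. Require prompt, reliable, low-jitter spikes after 5 ms pulses, because synaptic relays add delay and variability.
2. Match evoked to spontaneous waveforms, because other units can contaminate the response.
3. Withhold tags from units excited only by long pulses, because their drive may be indirect.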